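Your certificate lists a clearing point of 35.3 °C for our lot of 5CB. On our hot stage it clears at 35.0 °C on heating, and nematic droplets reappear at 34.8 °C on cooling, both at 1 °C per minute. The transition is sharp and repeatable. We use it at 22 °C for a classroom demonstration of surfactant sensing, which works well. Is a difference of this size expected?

Yes, a difference of this size is expected, and your results give no reason for concern about the material.

- The 0.3 °C difference from the certificate is within the usual accuracy of a hot stage, whose sensor sits a little away from the sample. Measurement methods also differ slightly in which point of the transition they report.
- The 0.2 °C gap between heating and cooling is normal at 1 °C per minute, and reflects thermal lag and slight supercooling.
- A sharp, repeatable transition is a good sign of purity, since significant contamination generally broadens it as well as lowering it.

You can keep using this lot as you are. Store it tightly closed and away from light, and use clean pipettes to keep surfactant out of the stock. Because 5CB melts at about 22 to 24 °C, it may crystallize in a cool cupboard. If it does, warm it to about 40 °C until clear, swirl it, and let it cool before class.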